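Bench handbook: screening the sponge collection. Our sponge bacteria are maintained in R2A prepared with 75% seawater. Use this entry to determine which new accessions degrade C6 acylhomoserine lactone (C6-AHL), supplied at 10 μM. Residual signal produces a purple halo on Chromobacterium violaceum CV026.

Run the incubation in phosphate-buffered saline (PBS). Even sterile seawater R2A can eliminate the halo, making every accession look active.

1. Confirm that AHL in cell-free PBS gives a strong halo after a full incubation, to validate the buffer.
2. Grow isolates in their R2A until turbid, since marine broth may not support them.
3. Spin 0.5 mL at 7,000 × g for 5 minutes, discard all medium and wash with PBS to limit carryover.
4. Resuspend in 0.5 mL of PBS with 10 μM C6-AHL. Shake overnight at 30°C, including cell-free tubes with and without AHL to reveal background effects.
5. Verify that the pH is below 7.5, because alkali inactivates AHL.
6. Load equal supernatant volumes into wells in CV026 overlay plates. Read after 24 hours at 30°C, requiring a purple AHL control so that halo loss is interpretable.
7. Check hits with heat-killed cells for adsorption or heat-stable activity, and by mass spectrometry for depletion.

Record negatives as "not detected", because secreted enzymes are discarded and PBS may stress marine cells.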